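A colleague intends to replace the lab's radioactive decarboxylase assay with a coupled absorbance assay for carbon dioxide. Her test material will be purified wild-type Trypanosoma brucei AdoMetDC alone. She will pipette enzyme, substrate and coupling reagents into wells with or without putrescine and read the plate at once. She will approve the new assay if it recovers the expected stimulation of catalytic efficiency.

This plan could reject a sound assay. The benchmark, about 20-fold, applies when both arms have been preincubated. Warm incubation reportedly brings the putrescine arm to full activity without moving the baseline, so reading at once may give a smaller ratio. The size of that shortfall is unknown, which rules out a correction factor.

She should keep 20–40 µM enzyme at 37°C for 2 h, in one tube with 4 mM putrescine and one without. A suitable medium is 50 mM HEPES pH 7.2 with 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Coupling reagents go in afterward, in excess, followed by substrate well below Km, because saturation can mask the stimulation.

She should also assay portions of those same tubes radioactively at the same time. Any disagreement will then point to the detection systems, since the enzyme's history is identical.

I recommend adding the incubation and approving the plate assay if both readouts agree on basal and stimulated rates.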